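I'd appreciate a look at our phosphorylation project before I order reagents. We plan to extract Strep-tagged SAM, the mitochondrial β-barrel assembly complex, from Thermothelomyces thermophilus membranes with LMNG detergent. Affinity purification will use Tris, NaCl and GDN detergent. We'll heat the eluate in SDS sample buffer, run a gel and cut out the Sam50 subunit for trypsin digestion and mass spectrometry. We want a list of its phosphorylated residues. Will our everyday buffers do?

Yes, they will. Buffer choice matters for this complex when the goal is to study intact purified particles. T. thermophilus SAM forms artificial dimers in ordinary detergent preparations, and including 200 mM arginine from LMNG or GDN extraction through affinity elution shifts it toward single complexes. That is valuable for someone solving a structure.

Your sample, however, will be heated in SDS before anything is measured. Paired and unpaired complexes both fall apart into the same subunits, and Sam50 yields the same peptides from either. Pairing therefore has no bearing on your list of modified residues.

Extract in the cold with your normal protease and phosphatase inhibitors. Clarify, capture the tagged complex, wash and elute as you intended. Denature the eluate, separate the subunits and excise the Sam50 band. Then reduce, alkylate and digest it, and search the spectra with phosphorylation allowed on serine, threonine and tyrosine. Order your usual reagents and run the experiment as written.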